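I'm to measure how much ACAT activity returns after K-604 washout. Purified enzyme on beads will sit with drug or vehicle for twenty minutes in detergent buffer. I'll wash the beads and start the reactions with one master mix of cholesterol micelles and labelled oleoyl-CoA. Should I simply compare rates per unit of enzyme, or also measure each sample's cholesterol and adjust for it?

I'm reading activity after a pretreatment, which misleads if the pretreatment changes the conditions for producing signal. A polymer coat can dim dye-labelled silica without removing any particles, possibly by acidifying it. In living cells, blocking ACAT enriches its surroundings in cholesterol, so an oleate pulse after washout overshoots vehicle.

But that needs a supply of cholesterol during the block. My beads have no cell delivering any, and the vehicle enzyme isn't consuming any before I add oleoyl-CoA. Neither arm can get ahead in substrate.

The simple comparison is right, then. I'll wash both sets identically, stay within the linear range, subtract blanks and report treated activity as a percentage of vehicle, with no cholesterol adjustment.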